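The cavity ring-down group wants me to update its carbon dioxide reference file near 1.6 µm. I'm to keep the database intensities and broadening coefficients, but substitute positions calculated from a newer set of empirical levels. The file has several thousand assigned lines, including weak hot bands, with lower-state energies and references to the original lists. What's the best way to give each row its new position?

This is a lookup followed by an overwrite. Any lookup is only as good as its key, and overwriting destroys the very number that could have exposed a faulty one.

The natural key here contains upper J, read from the branch. Suppose a P line were marked Q. I'd be asking for a level one J too high, with the wrong parity. If it existed, I'd move a good line upward by roughly 2BJ, around 15 cm⁻¹ at J = 20. If it didn't, the row would go unmatched. Our updated file could be worse than the old one.

I have no evidence against the carbon dioxide labels. Still, branches can be wrong wholesale in a standard database while positions, intensities and lower states stay right. The main HCN isotopologue in HITRAN2020 is such a case, and an unexplained one.

I'll begin by finding each row in its original list from the lower assignment, the old wavenumber and the intensity, trying tolerances of 0.005 cm⁻¹ and twofold. I'll tally agreeing, differently labelled and unmatched rows. For disputed or unmatched ones, E″ plus the old wavenumber should pick out the right allowed upper level. Once branch and parity are repaired, with the old values saved alongside, I can look up the new positions.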